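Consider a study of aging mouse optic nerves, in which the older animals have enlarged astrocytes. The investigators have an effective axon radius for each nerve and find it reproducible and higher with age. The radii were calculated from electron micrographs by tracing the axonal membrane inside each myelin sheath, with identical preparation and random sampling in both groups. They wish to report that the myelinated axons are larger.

The usual interpretation holds. Glial processes can inflate radii inferred from high-b diffusion MRI, which pools water signal across cell types. Such data call for comparing spherical-mean and spherical-variance estimates. These axons were outlined individually, so astrocytes never entered the measurement.

Convert each cross-sectional area A to r = √(A/π), calculate the effective radius (Σr⁶/Σr²)^(1/4) per nerve, and compare ages with the animal as the unit. Since this summary emphasizes the widest axons, sample generously and show the distributions. Report the increase as a difference in axon caliber.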